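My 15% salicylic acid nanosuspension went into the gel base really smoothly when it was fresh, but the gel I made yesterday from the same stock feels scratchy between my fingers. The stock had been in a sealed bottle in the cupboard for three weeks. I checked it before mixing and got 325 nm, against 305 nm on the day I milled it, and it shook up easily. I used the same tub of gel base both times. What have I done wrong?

Your mixing was probably fine. Salicylic acid is soluble enough for the finest particles to dissolve and feed needles during storage. DLS can miss these while still reading 325 nm, and easy shaking only rules out caking.

Examine shaken, undiluted stock, yesterday's gel and plain base under a microscope, ideally with crossed polarisers.

1. Needles in the stock confirm growth. Remill it or make fresh, since shaking won't remove them.
2. Crystals only in the gel suggest growth after mixing. Avoid warming, and check whether the base has dried out.
3. Clumps of fine particles mean aggregation. Fold the base into the stock gradually.

For the next batch, check the stock for needles and make the gel within a day or two of milling. Keep it at a steady temperature and check it weekly, as needles can grow there too. If you need longer storage, try adding 1 to 2% HPMC or PVP and minimising surfactant. Gentler milling may also help, as finer particles are more soluble.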